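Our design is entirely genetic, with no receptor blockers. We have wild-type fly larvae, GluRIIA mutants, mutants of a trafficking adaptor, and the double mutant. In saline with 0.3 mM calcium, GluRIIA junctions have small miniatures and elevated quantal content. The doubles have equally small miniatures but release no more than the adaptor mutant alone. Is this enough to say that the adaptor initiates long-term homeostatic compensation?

It is not yet enough. Any induction happened inside the larva, in hemolymph, whereas you measured release at about a fifth of the assumed physiological calcium level. The doubles could have compensated throughout life and be unable to show it in your bath.

Record all four genotypes at both 0.3 and 1.5 mM, using identical magnesium. Clamp the muscle with two electrodes so that nonlinear summation cannot mask differences. Estimate quantal content by dividing the average evoked current by the average miniature. At each concentration, compare the double with the adaptor mutant, and GluRIIA with wild type. Half-sized miniatures call for twice the quanta. Check whether the adaptor mutation alone lowers release at 1.5 mM.

Because the animals share the same history before dissection, compensation that appears only in the higher bath points to calcium-sensitive expression. In that case, try 0.5, 0.7 and 1.0 mM to find the boundary. Failure in both baths, with compensating controls, supports a requirement at both levels but still does not single out initiation.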